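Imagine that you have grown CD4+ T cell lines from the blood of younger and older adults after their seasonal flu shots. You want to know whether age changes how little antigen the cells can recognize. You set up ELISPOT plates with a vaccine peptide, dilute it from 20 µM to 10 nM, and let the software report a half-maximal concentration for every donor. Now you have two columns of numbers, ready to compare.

Whose behavior do those numbers describe? Mostly, they describe the crowd. On paper, give ninety percent of the cells a midpoint of 2 µM and the remainder a midpoint of 2 nM. That remarkable tenth shifts the overall midpoint only to 1.6 µM. Yet the dose producing a twentieth of the full response slides from about 100 nM to 2 nM, which is off your plate.

So keep diluting, down to roughly ten picomolar. Use equally expanded lines with similar frequencies of specific cells, at about 30,000 cells per well in duplicate. Decide in advance to follow each curve downward and record the last dose that still doubles the blank, with about five spots to spare over that blank. Compare those doses with a Mann–Whitney test.

Then challenge your answer, because merely doubling the responders can halve that dose. Are the blanks alike? Does the tail remain when every curve tops out at one hundred percent? The evidence behind this approach is slim, so see whether your tails reproduce.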